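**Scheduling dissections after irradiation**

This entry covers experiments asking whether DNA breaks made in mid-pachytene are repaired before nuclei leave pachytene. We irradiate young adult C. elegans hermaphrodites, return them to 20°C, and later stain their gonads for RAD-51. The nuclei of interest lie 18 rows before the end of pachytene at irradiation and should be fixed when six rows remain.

Germline nuclei slow as they advance, from roughly 1.2 rows per hour in early prophase to half that in late pachytene.

1. Split the path 12 rows before pachytene ends, because mid-pachytene nuclei cover about 0.79 rows hourly and late ones 0.57.
2. Wait 6 ÷ 0.79 + 6 ÷ 0.57, or about 18 hours. Allowing one hour per row would sample nuclei irradiated near row 13.
3. Confirm each speed by following photoconverted H2B::Dendra2 nuclei for 10 hours, since these estimates are approximate and irradiation may alter progression.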